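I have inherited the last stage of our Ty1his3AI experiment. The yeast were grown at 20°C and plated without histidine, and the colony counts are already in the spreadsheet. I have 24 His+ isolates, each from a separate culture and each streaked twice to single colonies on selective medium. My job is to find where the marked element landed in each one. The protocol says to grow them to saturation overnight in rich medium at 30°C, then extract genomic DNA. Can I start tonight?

The overnight growth is the step to think about. It would matter if I were measuring how common His+ cells are in a mostly His− population. That fraction falls with doublings during regrowth, even at 30°C, and stationary cultures can give apparent rates several times lower than growing ones. For that job, I would harvest in mid-exponential phase after matched doublings and plate directly.

These isolates, though, have been purified through single colonies. Each tube will hold a clone whose cells have all inherited the marked insertion, so there is no His− majority to overtake them. I am asking for a location, and no frequency will be calculated from these tubes. An isolate that grows slowly might yield less DNA, but its insertion will be in the same place.

The protocol is therefore fine as written. Tonight I will inoculate 24 separate tubes, plus the parent strain as a control, and let them saturate at 30°C. Tomorrow I will extract the DNA and begin recovering the insertion junctions to map against the reference genome.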